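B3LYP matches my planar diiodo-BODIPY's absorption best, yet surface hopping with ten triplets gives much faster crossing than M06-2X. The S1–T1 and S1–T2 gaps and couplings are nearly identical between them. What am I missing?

Look at T3 to T10. B3LYP probably puts triplets with iodine lone pair to π* character too low, because it underestimates charge transfer energies. Their couplings to S1 can reach hundreds of cm⁻¹, so they can drive crossing even from well above it. Matching the absorption doesn't test them.

Compare all ten triplets' energies, couplings and natural transition orbitals at a few trajectory snapshots, matching by character. Watch also for C–I σ* states dropping as the bond stretches. Then rerun a small B3LYP batch without the suspect triplets. If crossing slows to the M06-2X rate, you have the cause.

Let ADC(2) or CC2, with about 20 triplets, decide where those states belong. Meanwhile I'd favor M06-2X with the Tamm–Dancoff approximation, checking that ten roots don't cut off its strongly coupled states.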